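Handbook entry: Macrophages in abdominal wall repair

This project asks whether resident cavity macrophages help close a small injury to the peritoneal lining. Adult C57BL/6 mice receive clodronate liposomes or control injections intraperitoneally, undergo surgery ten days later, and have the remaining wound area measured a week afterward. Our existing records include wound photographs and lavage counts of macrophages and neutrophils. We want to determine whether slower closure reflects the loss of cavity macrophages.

Plan on losing liver macrophages as well. Liposomes pass through lymph into blood, and even our low dose removes most Kupffer cells within a day. A lavage free of excess neutrophils says nothing about that spread.

1. Give each mouse 0.0625 mg, prepared as 12.5 µl of 5 mg/ml stock brought to 250 µl with PBS. This amount can clear F4/80-high cavity macrophages while limiting inflammation.
2. Collect lavage, liver and omentum from treated and control cohorts at 24 hours, on the day of surgery and at the endpoint. Never drop the first cohort, because repopulation conceals the loss later.
3. Gate Kupffer cells as F4/80-high and CD11b-intermediate, then record their total number and TIM4-positive fraction. Monocyte-derived replacements express F4/80 and gain CLEC4F but initially lack TIM4, so requiring TIM4 in the gate would discard them. A normal total with a reduced fraction indicates replacement.
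4. Separate omental macrophages by CD102 before comparing TIM4. Most TIM4-positive cells normally belong to the CD102-positive subset, so pooling confuses changes in subset balance with turnover.
5. Use fate mapping or shielded bone marrow chimeras if you extend the experiment. Recruited cells can gain TIM4, so staining misses more replacement as time passes.
6. Include a rescue group given 100,000–200,000 purified congenic cavity macrophages eight days after depletion. Restored closure supports a role for those cells. Locate the donor cells at the endpoint, since they can also enter the omentum of depleted mice.

Without rescue or another independent test, describe delayed repair as an effect of macrophage depletion in several tissues.

The supporting evidence is narrow, and partial omental loss is inferred from TIM4 staining, so check each liposome preparation using steps 2–4. It remains unknown whether a lower dose spares the liver or whether replacement Kupffer cells change healing.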